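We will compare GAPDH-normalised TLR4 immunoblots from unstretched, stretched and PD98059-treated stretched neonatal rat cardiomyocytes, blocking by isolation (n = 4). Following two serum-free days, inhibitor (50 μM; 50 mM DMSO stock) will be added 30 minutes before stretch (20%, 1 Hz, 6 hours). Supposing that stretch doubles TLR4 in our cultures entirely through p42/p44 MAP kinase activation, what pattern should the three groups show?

Each TLR4/GAPDH ratio will be expressed relative to the unstretched sample from the same isolation. Only the inhibitor group receives DMSO, so could the solvent account for a fall? The thousandfold dilution leaves 0.1%, which cardiomyocytes generally tolerate well and which is very unlikely to erase a twofold induction over six hours. PD98059 prevents MEK from activating p42/p44, and 50 μM given 30 minutes beforehand should block most of that activation. We therefore expect TLR4 to be about 1 in unstretched cells, about 2 with stretch, and back near 1 with stretch plus PD98059, with any small remaining rise reflecting incomplete inhibition.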